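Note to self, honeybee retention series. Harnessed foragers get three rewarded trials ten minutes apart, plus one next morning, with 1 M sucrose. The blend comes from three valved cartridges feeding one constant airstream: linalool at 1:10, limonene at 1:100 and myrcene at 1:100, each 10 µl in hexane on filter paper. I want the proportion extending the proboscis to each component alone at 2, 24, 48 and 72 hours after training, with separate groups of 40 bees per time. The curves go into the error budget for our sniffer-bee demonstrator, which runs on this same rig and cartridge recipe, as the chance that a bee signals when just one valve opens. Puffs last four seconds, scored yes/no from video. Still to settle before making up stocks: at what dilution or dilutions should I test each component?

The components differ tenfold in dilution and also in volatility, which makes equal dilutions, matched vapour concentrations or a full series tempting. A stronger response to linalool could otherwise reflect either its dose or its identity. That would matter for a claim about which odour bees remember best. These curves, however, must predict what happens when one valve opens on this rig, and the unequal doses are part of that event. Equalising them would measure responses to stimuli the demonstrator never delivers.

A component presented alone could still differ from its contribution to the blend, for example if flow through a cartridge changes when the other valves close. The constant airstream limits changes in total flow, and any redistribution will occur in the demonstrator too. The same holds for residual hexane and valve clicks. A bee responding to those still gives a signal that belongs in the error budget, so subtracting a solvent blank would understate the required probability.

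Limonene and myrcene should deplete from paper faster than linalool, but the shared recipe carries that behaviour into use, and a stronger test stock would not represent it better. Repeated unrewarded testing could masquerade as forgetting, but separate groups at each time prevent extinction from accumulating along the curve. Extra dilutions would either add unrewarded puffs per bee or divide the groups. With 40 bees, the 95% interval near a response of one half is already about 15 percentage points either way, so dividing them would cost useful precision.

With high confidence, the right choice is a single dilution per component, exactly as in training: linalool at 1:10, limonene at 1:100 and myrcene at 1:100, each as 10 µl in hexane on filter paper, puffed for four seconds through its own valve.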